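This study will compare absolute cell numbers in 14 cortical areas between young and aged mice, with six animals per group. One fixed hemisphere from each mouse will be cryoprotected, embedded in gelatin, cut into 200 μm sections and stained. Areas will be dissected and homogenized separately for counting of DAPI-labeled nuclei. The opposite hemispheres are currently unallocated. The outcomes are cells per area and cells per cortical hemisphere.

Each regional count will represent the nuclei remaining after sectioning, staining, trimming and transfer. Because these steps can together remove a quarter or more without washes or visible loss, uncorrected sums will not serve as totals.

The opposite cortex of every mouse will be counted unsectioned, using identical outer boundaries and white matter rules. Regional pools will be homogenized in 500 μl containing DAPI and sampled directly. We will compute F = intact total / regional sum for each animal and multiply its regional counts by F before comparing ages.

We will report raw counts and factors, examine F within and between groups, and compare intact totals with independent counts sharing our anatomical definition. Agreement between corrected sums and intact totals is automatic and will not count as validation.

If a control is lost, we will use 1.4 and identify the result as an estimate with a borrowed factor. Since that value is provisional, sensitivity analyses will span at least 1.25-1.6. All corrections assume symmetric hemispheres and equal fractional loss across areas and cell types.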